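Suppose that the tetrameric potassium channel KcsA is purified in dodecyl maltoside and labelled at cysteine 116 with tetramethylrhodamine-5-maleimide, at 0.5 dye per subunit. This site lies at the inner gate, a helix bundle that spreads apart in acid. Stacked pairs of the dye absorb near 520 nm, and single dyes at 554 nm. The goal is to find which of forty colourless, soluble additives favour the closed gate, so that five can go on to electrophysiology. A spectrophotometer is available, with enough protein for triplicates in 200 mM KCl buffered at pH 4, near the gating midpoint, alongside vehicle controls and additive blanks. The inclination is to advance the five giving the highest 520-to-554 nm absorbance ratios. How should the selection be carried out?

At 0.5 dye per subunit, random labelling gives eleven of every sixteen tetramers at least two dyes, and seven eighths of the dyes have a potential partner. Lone dyes add a constant 554 nm background, which compresses the signal without reordering the additives. Working near the midpoint also leaves room to see closure.

Any absorbance from the additives is removed by your blanks. Those would miss scattering from aggregated protein, but scattering lifts the baseline beyond the dye bands and would be apparent in the spectra, so it is unlikely to fool you.

The harder question is where a dye goes when it leaves its partner. It can sit in water, against the protein or in the surrounding detergent, and stacking is a weak, largely hydrophobic association competing with those alternatives. A colourless additive can bind rhodamine, alter the micelle or change solvation without moving the gate. A shift of only about 2 kJ per mole changes the stacking equilibrium roughly twofold, potentially rivalling the gating effect you want. Additives that promote stacking could therefore top your list, while a real closer that separates dyes could drop out. The blanks contain no dye and the vehicle contains no additive, so neither would reveal this.

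You can separate these effects through their pH dependence. An additive favouring closure should make the gate require more acid to open. One acting on the dyes should mainly change the signal at the closed or open plateau, although stacking can itself tug on the gate somewhat.

I am fairly sure the raw ratio is too risky to rank on alone. After the pH 4 reading, titrate the same samples and vehicle controls between about pH 7 and pH 3, correcting for dilution and baseline, and fit each curve with its own plateaus. Advance the five that most reproducibly shift the opening midpoint towards lower pH, and let electrophysiology establish whether they also close the unlabelled channel.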